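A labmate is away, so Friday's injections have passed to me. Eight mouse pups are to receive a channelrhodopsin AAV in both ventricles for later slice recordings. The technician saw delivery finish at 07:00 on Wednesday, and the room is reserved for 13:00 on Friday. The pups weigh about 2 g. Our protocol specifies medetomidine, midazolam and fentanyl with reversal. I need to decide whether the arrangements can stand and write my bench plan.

I should keep Friday's slot and follow the protocol. This mixture causes trouble in mice younger than roughly 48 hours, which can come round normally and die 12-24 hours afterwards. Delivery ended on Wednesday at 07:00, so my youngest pup will be 54 hours old. That is inside the 48-72 hour window, and postponing would probably just reduce spread.

1. I will check that the litter is feeding and has lost no pups, then weigh each animal.
2. I will confirm the subcutaneous doses with our veterinarian: medetomidine 0.5, midazolam 5 and fentanyl 0.05 mg/kg. Volume in µL is dose in mg/kg times weight in grams, divided by concentration in mg/mL. With stocks of 1, 5 and 0.05 mg/mL respectively, a 2 g pup needs 1, 2 and 2 µL, totalling 2.5 µL/g.
3. I will allow 5-10 minutes, confirm deep anaesthesia and inject up to 2 µL per ventricle, keeping the pup warm.
4. Within 30 minutes of induction, I will give atipamezole 2.5, flumazenil 0.5 and naloxone 1.2 mg/kg. Naloxone cancels fentanyl's pain relief, so I will agree other cover beforehand.
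5. I will check breathing, colour and milk spots repeatedly for 24 hours, including Friday night, and daily thereafter.
6. Because the age boundary rests on little evidence, I will take the ordinary precaution of treating a few pups and comparing them with untreated littermates for at least a day before committing more litters.
7. I will verify expression histologically. If coverage is poor, I will revisit capsid, titre or injection sites.

If the project later adds behavioural tests, it will need untreated and anaesthesia-only controls, since subtle lasting effects have not been excluded. For now, I can confirm the room.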